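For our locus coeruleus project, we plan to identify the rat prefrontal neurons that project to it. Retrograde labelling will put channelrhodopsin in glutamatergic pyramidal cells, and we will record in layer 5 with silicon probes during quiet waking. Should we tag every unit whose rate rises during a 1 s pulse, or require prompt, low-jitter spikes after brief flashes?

Any strict requirement raises the question of which real cases cannot satisfy it. In drug screening, insisting that receptor models reproduce a compound's crystal pose can eliminate the best model, possibly because unusual pockets suit other compounds.

Within locus coeruleus itself, timing limits can similarly exclude weakly expressing cells. With noradrenergic-selective expression, long-pulse responders can count there because neighbours appear to be inhibited, a finding that varies between labs and needs checking by those recording there.

That argument requires that a slow increase have no plausible synaptic source. Your electrodes are in cortex, among pyramidal cells that excite one another. A second of light can readily drive cells containing no opsin, so timing carries information you need.

Take your second option: brief flashes, short latency, low jitter and the usual waveform match.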